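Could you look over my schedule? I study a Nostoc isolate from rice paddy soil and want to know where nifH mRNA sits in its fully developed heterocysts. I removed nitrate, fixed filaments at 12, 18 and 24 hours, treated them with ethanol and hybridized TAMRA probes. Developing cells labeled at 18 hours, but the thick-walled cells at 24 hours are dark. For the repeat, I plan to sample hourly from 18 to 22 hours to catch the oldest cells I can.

Your signal disappears just as the envelope thickens, which suggests a probe access problem that may be temporary. With extended ethanol permeabilization, heterocysts can go dark around one day and label again around two, probably because the envelope grows leakier. Ending at 22 hours could miss the very cells you want.

Keep 18 and 24 hours, and add 36, 48 and 60. After formaldehyde fixation, give every sample 70% ethanol for one hour at room temperature, 3–5 hours at 4°C, and another hour at room temperature.

Classify cells before viewing the probe channel. Reduced pigment alone indicates a proheterocyst, while reduced pigment plus a thick brightfield envelope indicates maturity. Late positives need not be newly formed cells, so report the labeled fraction of each class at each time. Before calling dark cells silent, test access with a ribosomal RNA probe and measure nifH by RT-qPCR.

These timings rest on one Anabaena strain and protocol, so treat your repeat as a pilot. Any cells that recover may represent only an aging subset.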